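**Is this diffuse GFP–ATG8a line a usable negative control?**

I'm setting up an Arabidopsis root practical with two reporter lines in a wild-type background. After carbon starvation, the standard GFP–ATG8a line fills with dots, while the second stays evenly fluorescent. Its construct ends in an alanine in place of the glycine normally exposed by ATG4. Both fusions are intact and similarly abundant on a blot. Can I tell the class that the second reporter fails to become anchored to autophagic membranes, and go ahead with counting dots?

Yes, that reading is sound.

Diffuse fluorescence becomes ambiguous when the protein could still be attached to membranes too small and scattered to show as dots. Normal ATG8 in plants lacking ATG13, for example, looks cytosolic although it is lipidated and membrane-bound. If you were locating an unknown block, you would need to fractionate matched roots and measure early-protein association and lipidation separately.

Your second construct, however, lacks the very glycine through which ATG8 is joined to phosphatidylethanolamine. It cannot acquire the lipid anchor, so there is no hidden lipidated pool of that reporter for the microscope to miss. You know the failed step from the construct's design, and an ultracentrifuge run would not change your explanation.

Have the students image fed and starved seedlings of both lines in the same root zone, with identical settings, and count dots per unit area using one threshold. Label the second line as a non-lipidatable reporter control. Remind them that those plants still make their own normal ATG8, so the anchoring defect belongs to the tagged protein.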